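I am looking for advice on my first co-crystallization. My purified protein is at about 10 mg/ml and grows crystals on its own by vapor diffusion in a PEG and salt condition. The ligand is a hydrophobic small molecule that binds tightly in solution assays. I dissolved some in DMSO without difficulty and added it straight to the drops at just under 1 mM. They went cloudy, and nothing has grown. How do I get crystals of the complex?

The most useful change is likely to be the liquid you dissolve the ligand in. Binding assays usually need very little compound, whereas your drops demand nearly millimolar ligand after the DMSO has lost most of its effect through dilution. A perfectly clear stock can therefore shed enough solid to stop crystallization. Keep the dose for now, because cutting it may reduce occupancy.

First, mix a vehicle of 25% Cremophor EL (also sold as Kolliphor EL), 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0 and water making up the balance. The surfactant is thought to shelter the ligand in micelles once it enters the drop.

Next, weigh out dry ligand and bring it to 10 mM in this mixture. Multiply the milligrams by 100,000 and divide by the molecular weight to obtain the microliters required.

Then make drops from 1 µl protein and 1 µl reservoir solution, and supplement each with 0.2 µl of ligand stock. They will begin at approximately 0.9 mM total ligand, 2.3% Cremophor, 2.2% ethanol and 3.6% PEG 400. Equilibrate them against the reservoir that already suits your protein.

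Alongside these, set equivalent DMSO drops, and give each solvent two controls. If the control without protein clouds, the ligand is probably insoluble under those conditions. If the control without ligand clouds, suspect the protein's tolerance of the vehicle or reservoir. These checks matter because the recipe rests on scant evidence, and neither its mechanism nor its best proportions have been established. Choose between the solvents by what you see in the drops.

Finally, when crystals appear, look for the ligand in an omit map before calling them a complex. Micelles can lower the free ligand concentration, and a handsome crystal may contain protein alone.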